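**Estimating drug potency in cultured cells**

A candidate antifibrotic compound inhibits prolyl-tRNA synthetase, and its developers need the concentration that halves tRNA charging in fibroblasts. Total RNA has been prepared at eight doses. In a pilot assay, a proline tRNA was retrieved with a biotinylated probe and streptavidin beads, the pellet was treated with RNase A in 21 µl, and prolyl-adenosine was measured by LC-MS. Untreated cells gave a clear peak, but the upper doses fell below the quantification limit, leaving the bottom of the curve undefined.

Match the bead mass to the probe before attempting to improve sensitivity:

Bead mass (mg) ≈ 1.25 × probe (pmol) ÷ rated oligonucleotide capacity (pmol/mg).

Thus 400 pmol of probe requires 0.5 mg of beads rated at 1,000 pmol/mg. Enlarging this pellet adds little capture and can impair the release of product into a small digest. Twice the necessary mass may leave well under half the signal. If only the faint, high-dose samples receive extra beads, the loss mimics inhibition and can exaggerate potency. Neither a volume correction nor a standard added after digestion repairs it.

Sensitivity is better sought by raising RNA input. The same input must be used at every dose, because the response need not be proportional and cannot simply be divided by micrograms loaded.

The penalty has not been established for all beads or tRNAs. Before fitting the curve, assay untreated RNA in triplicate at 0.5, 1, and 2 times the calculated mass. Use the smallest pellet with near-maximal yield for the entire dose series.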